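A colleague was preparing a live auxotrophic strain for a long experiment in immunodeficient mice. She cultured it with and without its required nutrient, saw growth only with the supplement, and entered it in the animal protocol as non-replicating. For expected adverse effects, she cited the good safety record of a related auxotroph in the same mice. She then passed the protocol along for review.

The safety record belongs to a different strain. Related auxotrophs can differ about thirtyfold in the nutrient concentration that starts growth, so hers could multiply on traces and kill these mice without reverting. She should wash both strains, grow them side by side across a twofold nutrient series including zero, and compare where replication begins. If hers starts far lower, she should assume growth in vivo and choose the stricter strain. No cutoff is validated, so she also needs a pilot of at least four weeks at the intended dose, with burden counts, wild-type controls and humane endpoints.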